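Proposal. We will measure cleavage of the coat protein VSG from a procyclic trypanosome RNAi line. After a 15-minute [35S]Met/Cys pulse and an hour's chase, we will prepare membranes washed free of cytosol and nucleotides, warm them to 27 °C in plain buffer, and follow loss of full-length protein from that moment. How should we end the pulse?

Review. Measuring disappearance assumes that production has ceased, and a source that is merely turned down can go on contributing. In one mouse line, for instance, a supposedly drug-dependent recombinase permanently alters thymic cells without any drug. The corresponding concern here is that some procyclic lines keep labeling VSG for up to 30 minutes after dilution, concealing early loss.

That requires protein synthesis during the measurement, however. Your clock starts with washed membranes, which lack the soluble factors and energy supply for translation. Whatever label entered earlier is already counted in your starting sample, and none can be added afterward.

End the pulse in the ordinary way, with nine volumes of prewarmed complete medium. Take the reference aliquot as you warm the membranes, and express each later full-length band as a fraction of it.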